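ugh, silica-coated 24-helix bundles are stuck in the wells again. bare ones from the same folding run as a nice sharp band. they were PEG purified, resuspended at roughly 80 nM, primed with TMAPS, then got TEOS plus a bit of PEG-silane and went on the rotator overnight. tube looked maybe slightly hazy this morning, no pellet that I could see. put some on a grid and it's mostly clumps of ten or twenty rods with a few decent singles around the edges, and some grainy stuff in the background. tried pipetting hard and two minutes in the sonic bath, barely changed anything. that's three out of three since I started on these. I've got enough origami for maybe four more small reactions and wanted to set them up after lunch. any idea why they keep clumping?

My bet is excess silane growing for too long. The haze and grainy background suggest free silica, which cements rods together beyond what sonication can undo. Leftover PEG and high magnesium could also cluster them beforehand, as could TMAPS neutralising their charge.

Exchange the stock into pH 8 buffer with about 3 mM MgCl2, spin out aggregates and remeasure the concentration. At 80 nM you have roughly 1.2 mM DNA phosphate. Then set up three reactions, adding freshly diluted silanes with immediate mixing and leaving out PEG-silane for now:

1. Use your usual amounts, to see whether cleanup and shorter growth are enough.
2. Halve the TEOS, to test for excess silica.
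3. Halve both TEOS and TMAPS, to test for overpriming.

Grid a little before TMAPS, after TMAPS, and at two and four hours. Clumps before priming mean incomplete resuspension, so shake longer at 30 °C. Clumps after priming implicate TMAPS, while later ones implicate growth. Stop by buffer exchange at four hours, or sooner if hazy, and check that an aliquot survives EDTA.

Save the fourth portion to repeat the winner with PEG-silane added for the last hour. If all three clump, use it at 20 nM with fresh TMAPS, scaling the silanes down too. Judge by TEM, since even good coated singles can stay in the wells.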